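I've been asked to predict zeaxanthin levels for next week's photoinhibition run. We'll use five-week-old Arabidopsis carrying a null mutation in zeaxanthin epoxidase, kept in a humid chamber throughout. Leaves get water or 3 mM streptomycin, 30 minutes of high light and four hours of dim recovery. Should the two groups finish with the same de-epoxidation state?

Wilting is everyone's first worry with these plants, but the humid chamber covers it. I pause instead at assuming that an inhibitor leaves neighbouring processes alone. High doses of drugs against the cell-cycle enzyme CDK4 can restore proteins that lower doses suppress, probably by reaching related enzymes.

In wild-type leaves, streptomycin slows zeaxanthin's conversion to violaxanthin, apparently indirectly, and neither matching Fv/Fm nor the epoxidase's nuclear gene rules that out. But the resulting gap requires a working enzyme that clears zeaxanthin faster in the controls.

Our plants have none, so there is no epoxidation to slow. Their xanthophyll cycle pool is already essentially all zeaxanthin. I'll predict a de-epoxidation state near 100% in both groups throughout, and run the protocol as written.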